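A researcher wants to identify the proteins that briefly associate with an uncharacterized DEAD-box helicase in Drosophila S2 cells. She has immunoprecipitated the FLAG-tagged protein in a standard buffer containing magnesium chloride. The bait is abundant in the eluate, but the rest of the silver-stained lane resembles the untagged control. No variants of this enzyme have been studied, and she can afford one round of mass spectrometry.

The magnesium in her buffer permits ATP turnover, during which these helicases release their substrates. She should keep the full-length wild-type bait, let its complexes assemble in cells, and try stalling them at lysis by chelation.

The buffer is 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, without added magnesium or ATP. Lysate is bound to reductant-tolerant beads for one hour at 4°C, followed by three washes in that buffer.

Evidence for chelation is narrow, so a pilot should also include 5 mM magnesium acetate replacing EDTA, both alone and with ATP or AMP-PNP. Bait-specific silver-stained bands show which conditions work. Because nucleotide recruits some partners and displaces others, her mass spectrometry should cover samples with and without it.

Borrowing the motif II E→Q mutation that traps Vasa complexes is a risky shortcut. In another helicase it can weaken protein binding while still clamping RNA, so it must first outperform wild type in the same pilot.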